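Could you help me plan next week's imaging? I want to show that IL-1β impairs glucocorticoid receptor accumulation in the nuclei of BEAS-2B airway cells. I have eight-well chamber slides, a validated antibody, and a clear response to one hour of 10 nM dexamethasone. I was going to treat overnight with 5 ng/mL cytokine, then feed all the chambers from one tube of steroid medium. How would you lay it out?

Feeding every chamber the same steroid medium is customary, but it removes the IL-1β, and inhibition may not survive that hour. Prepare two tubes of steroid medium, one also containing 5 ng/mL IL-1β. Give each to both pretreated and untreated chambers, with identical handling, and keep vehicle and cytokine-only controls. Expect nuclear receptor around 70% of steroid alone with cytokine in both phases, and near 100% with either phase alone. Those estimates rest on one lung line, so let these four arms show whether your cells agree.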